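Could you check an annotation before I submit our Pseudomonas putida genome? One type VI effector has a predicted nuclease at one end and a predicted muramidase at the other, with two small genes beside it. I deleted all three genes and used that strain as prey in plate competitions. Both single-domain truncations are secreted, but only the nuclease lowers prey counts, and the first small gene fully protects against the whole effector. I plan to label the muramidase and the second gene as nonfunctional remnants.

Your only prey is the producer's own species, which can resist a delivered, functional domain even without its immunity gene. That would hide both functions. How often this happens is unknown, so test it before annotating. Check that the muramidase harms laboratory E. coli when exported to its periplasm. Delete the attacker's antibacterial effectors, confirming that Hcp secretion persists and background killing disappears. Then deliver each truncation and the full effector into E. coli carrying neither, either or both small genes. Muramidase killing blocked only by the second gene establishes the pair.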